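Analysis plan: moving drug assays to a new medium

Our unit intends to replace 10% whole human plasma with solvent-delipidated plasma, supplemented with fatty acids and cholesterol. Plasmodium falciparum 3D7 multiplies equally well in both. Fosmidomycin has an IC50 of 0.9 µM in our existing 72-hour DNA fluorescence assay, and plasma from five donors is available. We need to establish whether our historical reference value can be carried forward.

We expect the reference value to fall to about 0.3 µM. When fosmidomycin blocks isoprenoid synthesis, parasites sustain protein prenylation with external prenols, and 10% plasma is enough to blunt the drug. Geranylgeraniol is the probable contributor. Equal growth cannot validate the switch, because untreated parasites do not need this supply.

Each donation will be divided, with one half kept whole. The other will be delipidated and dialyzed, and its medium will receive 30 µM palmitate, 30 µM oleate and 6 µM cholesterol, none of which replaces prenols. Paired media will run together. Twofold dilutions in the delipidated arm will span about 0.019 to 4.8 µM, widening if either plateau is missing.

The endpoint is IC50(whole)/IC50(delipidated) for each donor, averaged on a log scale. Because the threefold expectation has narrow support, our measured ratio will govern the new reference. A control with 5 µM geranylgeraniol and higher drug concentrations will check that salvage operates.

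The new reference will not be labeled salvage-free, since extraction residues or erythrocytes may still supply prenols. Lipid-rich albumin also supplies them.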